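A microbiologist who sees the iron-regulated gene hutA rise would naturally assume iron starvation. Yet in Vibrio cholerae lacking efflux pumps and grown in rich medium, an envelope stress response drives the rise, while other iron-regulated genes stay flat.

Similarly, a cell biologist might assume that losing the senescence stain means losing senescent cells. But a day of bafilomycin can nearly erase that stain for a week in cells that remain senescent, probably by disrupting the lysosomal enzyme responsible. Both interventions reach the indicator by a separate route.

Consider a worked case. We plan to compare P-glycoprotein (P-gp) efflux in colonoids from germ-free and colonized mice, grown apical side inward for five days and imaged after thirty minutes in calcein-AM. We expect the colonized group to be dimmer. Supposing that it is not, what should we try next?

Here too, cells manufacture the indicator, so anything that speeds manufacture inflates it. Colonization corresponds to the mutation or drug, and esterases, which make calcein fluorescent, to the staining enzyme. Extra brightness could be mistaken for weaker pumping.

Colonization can strongly induce carboxylesterases alongside P-gp, which probably lets brightness rise even as efflux increases. These colonoids also retain exported dye in their lumen, so brightness cannot establish even the direction of a difference. Next, grow intact monolayers on permeable inserts and measure digoxin transport both ways, with and without tariquidar. Digoxin needs no activation. Compare the inhibitor-sensitive efflux between groups.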